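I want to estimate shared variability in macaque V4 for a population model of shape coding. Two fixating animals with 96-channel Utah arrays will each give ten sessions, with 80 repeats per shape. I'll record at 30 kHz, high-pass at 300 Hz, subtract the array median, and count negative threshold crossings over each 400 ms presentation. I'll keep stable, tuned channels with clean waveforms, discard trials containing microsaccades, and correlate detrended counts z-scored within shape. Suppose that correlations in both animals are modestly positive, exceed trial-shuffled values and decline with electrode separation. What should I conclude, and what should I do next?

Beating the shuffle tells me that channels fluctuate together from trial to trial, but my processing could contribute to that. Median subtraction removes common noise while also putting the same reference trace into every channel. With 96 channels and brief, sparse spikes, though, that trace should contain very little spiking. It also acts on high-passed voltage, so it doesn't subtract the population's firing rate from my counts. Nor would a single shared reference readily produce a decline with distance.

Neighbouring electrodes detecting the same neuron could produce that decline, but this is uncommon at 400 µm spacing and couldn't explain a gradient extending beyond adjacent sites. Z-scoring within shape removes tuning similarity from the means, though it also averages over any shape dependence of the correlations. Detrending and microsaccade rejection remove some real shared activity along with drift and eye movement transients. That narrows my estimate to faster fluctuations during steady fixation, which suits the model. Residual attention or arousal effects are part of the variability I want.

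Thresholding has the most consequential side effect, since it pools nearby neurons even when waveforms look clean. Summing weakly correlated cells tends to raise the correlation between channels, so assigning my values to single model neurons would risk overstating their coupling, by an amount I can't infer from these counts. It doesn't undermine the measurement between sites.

So far I have considered what the reference adds, but what does it leave behind? Any background voltage that differs across the array survives subtraction of a single median. If neighbouring sites share some of it, they can cross threshold at the same instant without recording the same neuron. Shuffling would destroy that relationship, distance would weaken it, and a second animal with the same hardware could reproduce it. A minority of such events could also hide beneath good tuning and waveforms.

I therefore can't yet call these correlations neural, and the counts alone won't tell me how large any inflation is. Next I'll build fine-resolution cross-correlograms and look for submillisecond peaks above chance across many pairs. If they appear, I'll whiten across channels using the background covariance with spikes excluded, then threshold again and confirm that the peaks have largely gone. I'll compare correlations at matched rates, since losing spikes also lowers them, and fit the multiunit model to the distance dependence that remains.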